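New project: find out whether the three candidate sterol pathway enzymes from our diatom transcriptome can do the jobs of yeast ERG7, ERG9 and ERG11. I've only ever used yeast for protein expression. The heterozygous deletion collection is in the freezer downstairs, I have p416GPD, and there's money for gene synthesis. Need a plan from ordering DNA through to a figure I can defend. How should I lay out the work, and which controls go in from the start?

Test whether each candidate rescues the haploid null, since all three genes are essential aerobically.

1. Check that the transcripts are full length, then order yeast-optimized genes in p416GPD.
2. Transform each diploid with its candidate, empty vector or the yeast gene, selecting without uracil.
3. Sporulate three transformants each in supplemented 1% potassium acetate for a week at 25 °C.
4. Dissect 20 tetrads each, seeking G418-resistant Ura+ spores. Confirm by PCR and death on 5-FOA, which shows plasmid dependence.
5. For the figure, show tetrads, tenfold spot dilutions and GC-MS sterol profiles beside controls.

If rescue fails, check expression and try 20 to 25 °C. The ERG11 candidate may need its diatom P450 reductase, and foreign squalene synthases often need yeast Erg9's C-terminal region, so order that chimera too.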